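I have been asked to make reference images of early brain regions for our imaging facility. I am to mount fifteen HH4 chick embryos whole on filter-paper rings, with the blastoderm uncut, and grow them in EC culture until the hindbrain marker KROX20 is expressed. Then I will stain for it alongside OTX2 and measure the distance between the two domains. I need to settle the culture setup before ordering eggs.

The midline in these embryos is never cut, and that settles the setup. I would worry about position if I were removing the node and streak at HH4 or HH5 and leaving the anterior piece loosely confined with an open slot. Such explants often finish with OTX2 behind KROX20. At HH4, that happens because the separated halves of the neural plate run into each other and fold back into the gap. For that preparation I would press the edges together and burn a close barrier around the tissue.

My neural plates will each develop as one continuous sheet. There are no edges to join and no gap to fold into, so a barrier would only add handling.

I will mount the embryos normally, keep the dishes humid and check their stage before fixing. After staining, I will photograph them in the same orientation and measure from the rear edge of OTX2 to the front of KROX20. I am going ahead with ordinary EC culture and reading the positions as they appear.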